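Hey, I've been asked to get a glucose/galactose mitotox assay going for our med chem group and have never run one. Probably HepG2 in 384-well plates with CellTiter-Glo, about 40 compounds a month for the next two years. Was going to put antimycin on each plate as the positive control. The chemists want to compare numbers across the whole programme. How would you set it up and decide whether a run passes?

Your plan is sound. I'd use glucose-free DMEM with 10% dialysed FBS, 2 mM glutamine and 1 mM pyruvate, plus either 25 mM glucose or 10 mM galactose. Adapt cells to galactose for two or three passages, bank enough for the programme, and reserve one serum lot.

Seed about 4,000 cells in 40 µL in white plates, leaving the outer wells as medium only. Next day, dose both media with ten-point, threefold dilutions from 100 µM in triplicate, holding DMSO at 0.5%. Read at 24 hours, after 30 minutes at room temperature.

Give each plate 16 vehicle wells, 16 full-kill wells (100 µM digitonin) and a full antimycin curve from 1 µM, since a single dose won't reveal potency drift. Include a nonselective toxicant such as tamoxifen in each run.

Pass runs with Z′ of at least 0.5, vehicle CV below 15%, an antimycin shift above tenfold and a tamoxifen ratio below two. Antimycin's galactose IC50 should stay within threefold of its historical geometric mean. Establish that over about six pilot runs, then chart it and bridge new lots side by side. Antimycin is a fermentation-derived mixture and lots can differ, though that may not matter at these low doses. Buy enough of one lot for the programme, record its number, and keep aliquots back to check any replacement in both media.

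Report both IC50s and the glucose/galactose ratio, flagging three or more and giving bounds when curves don't reach 50%. Confirm important hits by oxygen consumption, which also catches mitochondrial effects hidden by general toxicity.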